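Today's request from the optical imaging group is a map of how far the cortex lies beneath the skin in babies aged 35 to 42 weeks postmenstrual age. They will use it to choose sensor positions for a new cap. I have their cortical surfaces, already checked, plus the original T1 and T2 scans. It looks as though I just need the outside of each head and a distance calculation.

These depths come from an estimated scalp edge, so every local miss becomes a false depth. Supplying T2 alongside T1 to FSL Betsurf can more than double 95th-percentile scalp error in newborns. Even T1-only Betsurf tends to have worse extremes than thresholding.

I'll therefore cut each T1 at the intensity maximising w0 × w1 × (m0 − m1)², with w the voxel share and m the mean intensity of each class. After filling in three planes, I'll measure from the mask's edge. Since supporting data are sparse, I'll first compare both T1 methods' largest errors against manual outlines.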